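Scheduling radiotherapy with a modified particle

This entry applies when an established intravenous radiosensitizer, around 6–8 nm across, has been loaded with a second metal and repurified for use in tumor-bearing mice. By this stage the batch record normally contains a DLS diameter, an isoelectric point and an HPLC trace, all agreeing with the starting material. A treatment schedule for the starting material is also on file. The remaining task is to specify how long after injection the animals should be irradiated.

Leave the delay blank until the modified batch has its own time course. Agreement in the batch record does not establish equal clearance. Purification may remove the smallest particles, and at this size a slight increase can sharply slow kidney filtration.

1. Run both materials side by side by Taylor dispersion with ICP-MS detection. DLS weights by diameter to the sixth power and can miss a 1–2 nm shift. Fit a sum of Gaussians to distinguish particles from fragments.

2. Calculate each component's diffusion coefficient as D = r²t/(24σ²), using capillary radius r, mean elution time t and temporal variance σ². Its diameter is kT/(3πηD), where kT is thermal energy and η is viscosity. Continue even if the diameters agree, because size alone cannot establish behavior in animals.

3. Give each material at the treatment dose in the intended tumor model. Sample at least three mice each at the old delay, 1, 4 and 24 hours, and 7 days. Assay every metal in blood, tumor, kidney, liver, spleen and tissues in the beam. The decision rests on these data.

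4. Select, for each material, a time when blood and neighboring tissue levels have dropped while tumor content remains high. Irradiating at the tumor peak can amplify the dose to healthy tissue if particles are still circulating. Add samples if clearance occurs within a gap.

5. Compare tissue metal ratios with the injected ratio, since agreement supports stability without proving it. If liver uptake has increased, check enzymes and histology for injury.

6. If the delays differ, include efficacy groups irradiated at a common delay. Otherwise, an effect of timing could be credited to the metal.

The supporting evidence is limited and the size mechanism is unconfirmed, so verify each formulation directly. This entry does not cover intratumoral dosing and may matter less far from the filtration threshold.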